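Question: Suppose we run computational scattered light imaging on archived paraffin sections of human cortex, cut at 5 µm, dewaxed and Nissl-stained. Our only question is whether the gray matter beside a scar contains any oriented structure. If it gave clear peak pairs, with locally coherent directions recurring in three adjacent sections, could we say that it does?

Best answer: You would be measuring after replacing the material around the fibers. Scattering depends on refractive index differences, so such a swap can hide faint structures. Paraffin probably adds contrast: gray matter orientations sink into noise once it is removed, and staining brings back only some. A blank patch on your slides would therefore be hard to interpret.

But you are supposing a positive result, and claiming only presence. Reduced sensitivity can conceal a pattern, whereas noise won't draw the same coherent one in three sections. Whatever went undetected could only add to the structure you found.

So yes, use the slides as they are, with the usual clean glass and diffuser correction. Report oriented structure, just as you worded it, since the method can't tell axons from other aligned material.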